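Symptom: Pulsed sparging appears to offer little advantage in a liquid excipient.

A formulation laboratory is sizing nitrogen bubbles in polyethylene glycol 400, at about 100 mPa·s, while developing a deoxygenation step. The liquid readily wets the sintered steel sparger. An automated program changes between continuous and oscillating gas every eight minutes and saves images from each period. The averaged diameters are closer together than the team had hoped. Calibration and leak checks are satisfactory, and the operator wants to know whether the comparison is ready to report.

Likely cause: The first oscillating period altered the sparger for the continuous periods that followed. Reverse pulses are thought to suck liquid into the pores. With a viscous, wetting liquid, continuous gas can then give bubbles about 25–45% below their original size. The condition lasts some thirty minutes and may not clear without drying, so an eight-minute cycle can conceal much of the real advantage.

Quick check: Plot the continuous periods in time order. A drop after the first oscillation supports this diagnosis. A flat plot does not exclude it if the oscillator was tested through the sparger beforehand.

Corrective action:

1. Disable automatic switching and any start-up pulse. Drain the vessel, then wash and fully dry it and the sparger.
2. Refill and prepare under continuous gas. Adjust the oscillator only while the vessel is shut off from it.
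3. After the size steadies, acquire all the control images. Make this block about as long as the next, and note its drift.
4. Change to oscillation once. Equalize mean flow at the vessel outlet, allow settling and acquire all the test images.
5. Where time permits, resume continuous gas and sample for an hour or longer. Log these as a separate condition with their times, excluding them from control averages and drift corrections.
6. Take number-mean diameters S, O and P from steps 3, 4 and 5. Quote the reduction as 1 − O/S, after confirming that projected drift is much smaller than S − O. The lingering effect is 1 − P/S.
7. Count the sequence as one run. To replicate it, restart at step 1 and check that the initial size is reproduced.

Before restoring automatic switching: Demonstrate that the lingering effect is negligible. Any waiting period must bring both the average and the full size distribution back within control scatter, since an unchanging reading can still be a shifted one.

Limits: Support for this diagnosis comes from a narrow range of equipment and liquids, and steel may behave differently. Run a fresh fill on continuous gas for the full duration to rule out ordinary aging.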